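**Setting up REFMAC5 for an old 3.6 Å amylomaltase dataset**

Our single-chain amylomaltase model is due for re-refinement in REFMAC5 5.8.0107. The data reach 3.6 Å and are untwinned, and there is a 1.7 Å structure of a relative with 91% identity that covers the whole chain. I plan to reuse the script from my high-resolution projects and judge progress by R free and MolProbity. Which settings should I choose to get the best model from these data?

**Best answer**

The usual approach is to leave riding hydrogens on, since they add no refined parameters, and tune the X-ray weight by hand. For single-chain proteins worse than 3 Å in REFMAC5, both tend to backfire. Hydrogens usually raise R free by about half a percentage point, and manual weights usually do slightly worse than automatic weighting.

Set `MAKE HYDROGEN NO` and keep the weight automatic. Generate ProSMART restraints from your relative with `-restrain_all -side -sigmatype 0`. Run 40 cycles with `EXTERNAL WEIGHT SCALE 10`, `EXTERNAL WEIGHT GMWT 0.02` and `EXTERNAL DMAX 4.2`. Then give the output 20 jelly-body cycles with `RIDG DIST SIGM 0.01` and no external restraints.

This sequence gives the lowest R free more often than using both restraint types together or either alone, although no protocol wins for most structures. Follow it with LORESTR, which compares alternatives including hydrogen-bond restraints and jelly-body alone. The best R free often misses the best geometry, so keep the model with the lowest Q-score, which combines R free and MolProbity percentile.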